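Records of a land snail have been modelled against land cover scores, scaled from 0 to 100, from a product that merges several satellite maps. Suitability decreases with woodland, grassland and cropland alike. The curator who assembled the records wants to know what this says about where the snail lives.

For simplicity, let four equally weighted maps each label a pixel, giving class k the score pk = 100 × votes/4.

Unanimity gives one class 100. Complete disagreement gives four classes 25 each, even on uniform ground. Snails in disputed pixels therefore never coincide with high scores, which mimics avoidance of everything.

Since splitting votes lowers the largest score, C = max(p1, ..., pK) indicates certainty. Calculate it over all land classes, excluding open water, and map it beside suitability. If suitable sites have lower C than the background, infer neither avoidance nor edge preference without independent observations.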